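A well that glows no brighter than ethidium dye alone seems to show that a polymer has shut all the dye out of its DNA. Some polymers, however, dim the dye directly. The true background is then lower than assumed, and accessible DNA goes unnoticed.

Our cytometry users face the opposite error. Yeast given mating pheromone can accumulate more fluorescent reporter whichever promoter drives it, by an unknown mechanism, so an unregulated gene looks induced. The chemistry differs, but each treatment acts on the means of measurement as well as on its subject.

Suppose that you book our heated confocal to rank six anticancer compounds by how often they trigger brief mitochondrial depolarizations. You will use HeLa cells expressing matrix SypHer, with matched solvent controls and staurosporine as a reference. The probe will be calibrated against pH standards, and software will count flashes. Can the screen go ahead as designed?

Your score depends on a response that the treated cells must supply, and anything that weakens this response lowers the score. Here the compounds stand where the polymer and pheromone stood, and the vulnerable step is the pH rise accompanying a voltage drop. Staurosporine can make depolarizations several times more frequent while leaving fewer than half with a flash. A potent compound could therefore rank as a modest one. Experience elsewhere is mixed, so check each treatment.

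A cell-free blank won't help here, because the loss occurs inside the mitochondrion. We ask you to load 4 nM TMRM and record voltage and pH concurrently in every cell, using 561 and 488 nm, at least once a second. Mark sudden, reversible TMRM dips before opening the SypHer channel. Gather 60–200 per condition over at least three experiments. Rank the compounds by depolarization frequency, and list beside each the percentage of dips accompanied by a flash.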